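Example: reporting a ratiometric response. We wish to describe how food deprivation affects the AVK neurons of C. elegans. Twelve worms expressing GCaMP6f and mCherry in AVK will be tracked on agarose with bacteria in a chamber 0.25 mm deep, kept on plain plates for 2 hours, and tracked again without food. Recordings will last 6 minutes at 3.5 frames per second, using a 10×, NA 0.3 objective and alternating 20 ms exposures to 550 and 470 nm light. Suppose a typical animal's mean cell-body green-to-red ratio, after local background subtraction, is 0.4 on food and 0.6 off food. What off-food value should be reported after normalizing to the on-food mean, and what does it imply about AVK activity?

We have 0.6 divided by 0.4, or 1.5, so let's ask whether anything besides calcium could raise the ratio by half.

Movement comes first, because worms travel faster off food. At roughly 0.2 mm/s, a cell moves 4 µm during an exposure and up to a few tens of micrometres between colours. That matters for a fixed pixel mask, but when we locate the cell in each image, equal exposures blur both channels similarly. Focus changes also largely cancel in the ratio. The remainder mostly adds scatter across about 1,260 frames, whereas we would need a sustained 50% bias towards green.

Next we consider bacterial background. Local subtraction removes its smooth fluorescence, and a thin bacterial layer attenuates green and red weakly and similarly. To turn a true 0.6 into 0.4, food would have to remove a third of the green signal while sparing red. For a clearly visible cell body, a rough expectation is a few percent.

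Finally, the off-food recording always comes second, so mCherry bleaching could inflate it. Each colour gets at most 1,260 × 20 ms, or about 25 seconds of light per recording, through a low-power objective. Red would have to fall by a third relative to green, which is unlikely at ordinary intensities and would show as obvious drift within the traces. GCaMP6f decays over a few hundred milliseconds, comparable to our 290 ms frame interval, so this light dose still samples a six-minute mean well.

We should report an off-food value of 1.5, with the on-food mean set to 1, equivalent to a 50% increase or ΔR/R of 0.5. It indicates higher average cell-body calcium, and thus greater AVK activity, after two hours without food. Because the indicator is nonlinear, it does not mean that calcium or activity rose by exactly 50%.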